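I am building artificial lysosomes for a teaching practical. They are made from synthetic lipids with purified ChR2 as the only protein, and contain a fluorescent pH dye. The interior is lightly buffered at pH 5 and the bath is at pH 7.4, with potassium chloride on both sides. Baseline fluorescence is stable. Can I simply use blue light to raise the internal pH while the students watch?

Opening a proton channel to drain acid is the standard approach, and its weakness arises in living lysosomes, where ChR2 alongside active V-ATPase acidifies the lumen instead. Your vesicles contain no pump, so go ahead. Protons should leave down their gradient, with potassium entry through the channel helping to balance charge.

Record a baseline, apply blue light, and follow the dye, preferably at wavelengths that do not activate ChR2. Illuminate protein-free vesicles identically to account for bleaching and passive leakage. Calibrate the dye if students will report pH units.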